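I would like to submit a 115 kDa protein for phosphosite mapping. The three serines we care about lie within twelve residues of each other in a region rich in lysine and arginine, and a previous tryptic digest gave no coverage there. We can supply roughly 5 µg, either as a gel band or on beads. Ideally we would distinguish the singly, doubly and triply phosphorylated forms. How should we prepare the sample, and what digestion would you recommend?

I would submit a gel band and split it between two alternative digests, usually chymotrypsin and either Glu-C or Asp-N. Trypsin probably cut this region into fragments too small and hydrophilic to retain. Counting phosphates requires all three serines on one peptide, so digest the sequence in silico first and choose enzymes that give a spanning peptide of about 15 to 30 residues. Your 5 µg is roughly 43 pmol, enough for two digests.

1. Purify with phosphatase inhibitors present. If possible, prepare a phosphatase-treated control, which helps establish whether the peptide is detectable at all.
2. Run the sample in one lane, stain with colloidal Coomassie and excise the band tightly. Send it cold with the exact construct sequence and the sites marked.
3. Request reduction, alkylation and separate digests. Typical conditions are 1:20 to 1:50 enzyme to protein, with about four hours at 25 °C for chymotrypsin or overnight at 37 °C for Glu-C or Asp-N.
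4. Have the digests run without phosphopeptide enrichment first, since it skews the proportions. Ask for direct column loading, as hydrophilic peptides can wash through traps and desalting tips.
5. Request EThcD or ETD alongside HCD, with high charge states included, because electron transfer localizes phosphates well on basic peptides. Target the masses for zero to three phosphates.

On-bead digestion is a better choice if the protein is already clean and can be washed free of detergent, or if in-gel recovery proves poor. If neither enzyme has suitable flanking sites, try Lys-C for a mostly arginine-containing stretch, or propionylate before trypsin to protect a mostly lysine-containing one.

The forms differ by 79.97 Da per phosphate, but their signals give only approximate proportions, and the triply phosphorylated peptide is the most easily lost. Keep about 0.5 µg for a low-percentage Phos-tag gel and western blot as an independent check.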